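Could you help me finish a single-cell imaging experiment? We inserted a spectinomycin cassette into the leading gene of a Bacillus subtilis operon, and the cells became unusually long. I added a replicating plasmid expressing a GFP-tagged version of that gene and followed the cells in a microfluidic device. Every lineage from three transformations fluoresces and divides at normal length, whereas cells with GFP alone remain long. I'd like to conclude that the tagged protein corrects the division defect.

Your fusion shares sequence with the chromosome between the cassette and the rest of the operon. Recombination there could put the plasmid promoter ahead of genes the cassette had silenced. Cells might then glow and divide normally even if the tagged protein contributed nothing. This could affect every lineage, and GFP alone offers no equivalent homology. Support for this route is indirect, so let your strains decide.

1. Split each culture as you load the device. Assay downstream RNA or protein in wild type, mutant, GFP-only and fusion strains.
2. Probe a Southern blot of the fusion strains for plasmid integration, and check for cassette loss with primers beyond the cloned sequence. Spectinomycin resistance survives a single crossover.
3. Credit the fusion if length recovers while the locus is unchanged and downstream expression remains at the mutant's level. If expression has rebounded, the movies cannot tell you which gene helped.
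4. In that case, express the fusion from a distant site in an unmarked in-frame deletion, keeping shared sequence minimal. Confirm downstream expression and film again.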